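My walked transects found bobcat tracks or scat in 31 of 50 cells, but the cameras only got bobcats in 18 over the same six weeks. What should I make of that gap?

A gap that size is unsurprising, and my best bet is that the cameras missed bobcats, since each watches only a few metres. Cross-tabulate the cells, then check three things:

- If most camera-positive cells had only one or two captures, misses are likely. Add a second camera on a trail or wash, or run longer.
- If the transect-only cells rest on scat alone, suspect some coyote or fox. Check track photos and DNA-test any saved scat.
- If sign came mostly from the first walk, it may predate the cameras. Clear transects first next time.

Treat 36% and 62% as raw detection figures. Estimate use with an occupancy model giving cameras, tracks and scat their own true and false detection probabilities. To separate those rates, grade each record, treating clear bobcat photos and fresh, DNA-confirmed scat as certain and allowing false positives for the rest. With only 50 cells, simplify if estimates are unstable.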